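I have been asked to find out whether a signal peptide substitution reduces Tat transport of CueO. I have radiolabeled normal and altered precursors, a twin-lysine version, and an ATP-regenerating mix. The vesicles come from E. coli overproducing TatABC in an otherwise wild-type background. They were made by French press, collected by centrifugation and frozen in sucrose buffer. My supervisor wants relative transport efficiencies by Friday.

The standard approach is to energize the vesicles and measure protease protection, which can fail when the membranes have been rebuilt from detergent. Reconstitution recovers too little of the glycolipid MPIase, so it has to be fused back in with diacylglycerol.

My vesicles, however, came straight from the French press and were never solubilized. They are intact inverted membranes with their own MPIase, and the strain has normal control of cdsA, so the glycolipid could rise with TatABC production. I have nothing to add back and will run the ordinary assay.

I will give each precursor 45 minutes at 37°C with vesicles, 1 mM ATP, 1 mM MgSO4 and the regenerating mix. Next come proteinase K at 0.5 mg/mL for 20 minutes at 25°C, acid precipitation and a gel. Twin-lysine, protonophore and detergent lanes will establish the background.

For each substrate, I will total the protected mature and precursor bands and divide by its own loading-corrected input. The ratio of altered to normal, across replicates, is what I will report.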